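Press on the lining of a mouse's palate, and cells labelled by the driver Atoh1-CreERT2 give calcium signals. In skin, that driver marks touch-sensing Merkel cells. In the mouth, most labelled cells can be something else, as staining for the Merkel protein keratin 8 reveals.

Beads coated with the antibody ACSA-2 pull astrocytes out of young mouse forebrain, along with many myelin-lineage cells that probably share the antigen. Their RNA is then attributed to astrocytes unless a second marker, O4, is used to remove them.

In both cases the signal is real, but only an independent identifier shows whose it is.

**Exercise**

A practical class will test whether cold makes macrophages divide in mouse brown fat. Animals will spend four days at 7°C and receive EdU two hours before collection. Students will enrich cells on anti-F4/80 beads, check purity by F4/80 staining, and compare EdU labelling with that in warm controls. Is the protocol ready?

**Solution**

The same marker both selects the cells and certifies them. Any other population carrying it passes twice, and its activity is assigned to the intended cells.

Here the beads stand in for the driver or ACSA-2, and EdU for the calcium signal or RNA. The passengers are F4/80+ monocyte-derived dendritic cells, which expand in cold brown fat. Gene expression points to dendritic cells as the main dividers, so an apparently pure preparation would probably exaggerate macrophage division.

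The protocol needs revising, because EdU in F4/80+ cells doesn't identify the dividing cell. Unlike the astrocyte workers, students should keep both populations, since comparing them answers the question. Stain the whole digest and exclude eosinophils and monocytes. Take CD64+MerTK+ cells as macrophages and CD11c+MHCII+ cells among the rest as dendritic cells. MHCII alone won't do, as resident macrophages express it. Record counts per depot and EdU fractions for each, accepting macrophage proliferation only if macrophage labelling itself increases.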